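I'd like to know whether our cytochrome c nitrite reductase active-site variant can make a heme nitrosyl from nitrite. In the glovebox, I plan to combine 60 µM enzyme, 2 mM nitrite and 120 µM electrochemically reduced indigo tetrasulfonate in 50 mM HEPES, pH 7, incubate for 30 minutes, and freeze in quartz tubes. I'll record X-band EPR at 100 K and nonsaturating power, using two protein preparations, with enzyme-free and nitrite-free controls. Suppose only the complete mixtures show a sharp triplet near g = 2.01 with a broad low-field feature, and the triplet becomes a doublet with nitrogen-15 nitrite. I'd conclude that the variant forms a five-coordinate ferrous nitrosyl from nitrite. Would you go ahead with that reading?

A sharp triplet that becomes a doublet with nitrogen-15 tells me the unpaired electron couples mainly to one nitrogen, and that this nitrogen came from nitrite. A nitrogen ligand opposite the NO would usually add further splitting and change the line shape. So my question is whether anything else in the tube could imitate or manufacture that spectrum.

Indigo tetrasulfonate can form a radical near g = 2, but that would not explain both the isotope response and the broad low-field feature. The reduced dye might also make NO directly from nitrite, which an enzyme-free control could miss because it has no heme to trap it. However, this is a mild reductant, and only roughly one nitrite in several thousand is protonated at pH 7, so reduction at the heme is much more plausible. Reducing the dye electrochemically also avoids the sulfite that dithionite would bring to the active site.

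HEPES can form radicals with strong oxidants, but these anaerobic, reducing conditions do not favour that. Freezing concentrates nitrite and can acidify some buffers enough to release NO. That would worry me in sodium phosphate, whereas HEPES tends to become slightly more alkaline on cooling. Any quartz background would appear in the controls.

Nitrite is also a heme ligand, but ferric nitrite complexes would not give this pattern, and a ferric nitrosyl would be EPR-silent. NO itself weakens the bond opposite it and can displace the protein ligand, which is simply how the proposed species would form. The spectrum would not establish which heme carries the NO, or whether the species is a catalytic intermediate, but your conclusion claims neither.

I would go ahead with the experiment and the reading as planned. Given those results, I would be quite confident that the variant forms a five-coordinate ferrous nitrosyl from nitrite under these conditions.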